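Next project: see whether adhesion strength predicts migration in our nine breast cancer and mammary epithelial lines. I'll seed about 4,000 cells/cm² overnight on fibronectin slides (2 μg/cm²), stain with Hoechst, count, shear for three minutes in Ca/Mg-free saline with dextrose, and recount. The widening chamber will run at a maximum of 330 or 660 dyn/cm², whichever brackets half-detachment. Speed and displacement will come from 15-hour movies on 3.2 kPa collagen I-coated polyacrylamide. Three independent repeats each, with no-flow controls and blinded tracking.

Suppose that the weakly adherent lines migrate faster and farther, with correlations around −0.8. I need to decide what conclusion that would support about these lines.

Let's ask what a shear assay needs from its cells. It works best on separate, attached cells, each bearing its own load. Epithelial lines can form islands that shield their members or peel away together, so widespread clustering could distort our ranking. But 4,000 cells/cm² gives an average spacing of roughly 160 µm, and one night allows little colony growth. With a good starting suspension, we should have mostly singles and pairs, which the Hoechst images will show.

Next, we measure adhesion on fibronectin but movement on collagen, which uses different integrins. Could that undermine the result? It could if we claimed that the same bonds govern both behaviours. For prediction, however, the assays needn't share a ligand. Unrelated ligand preferences would tend to weaken the correlation, and we are supposing a strong one survives. Likewise, three minutes without calcium and magnesium makes this a measure of adhesion during cation withdrawal, but that defines the readout for every line without invalidating it.

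We can therefore conclude that, among these nine lines, lower half-detachment shear on fibronectin in this buffer predicts faster and farther migration on 3.2 kPa collagen gels. A correlation of −0.8 corresponds to about 64% of the between-line variance, with p roughly 0.01, although nine lines leave its exact strength uncertain. Speed and displacement are related measures, so we shouldn't count them as independent confirmations. The result supports adhesion strength as a marker of motility in this panel, while causation and extension to other matrices remain separate questions.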